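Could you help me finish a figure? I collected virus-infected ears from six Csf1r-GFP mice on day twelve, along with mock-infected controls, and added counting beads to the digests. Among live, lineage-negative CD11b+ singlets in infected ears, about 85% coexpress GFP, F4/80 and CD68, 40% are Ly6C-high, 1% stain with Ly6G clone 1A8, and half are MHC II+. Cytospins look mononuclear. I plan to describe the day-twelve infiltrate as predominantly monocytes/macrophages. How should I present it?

Go ahead with that description. Those macrophage features can mislead when skin contains many Ly6G+ cells, which can share all of them and accumulate late despite probably not coming from monocytes. Your 1A8 stain puts Ly6G+ cells at only 1%, so they cannot account for your majority.

Show the gating and a representative cytospin. Plot the percentage and bead-derived number of GFP+ F4/80+ CD68+ cells per ear beside the mock controls, with one point per mouse. List the markers and harvest day in the legend. You need no further experiment for this label.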